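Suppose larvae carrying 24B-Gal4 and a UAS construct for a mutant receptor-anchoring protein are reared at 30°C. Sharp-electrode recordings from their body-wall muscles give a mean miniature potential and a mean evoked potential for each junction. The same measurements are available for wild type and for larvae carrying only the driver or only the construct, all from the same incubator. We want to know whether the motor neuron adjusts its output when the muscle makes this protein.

Ignoring nonlinear summation, the evoked potential E equals quantal size a times quantal content n, so each junction gives n = E/a.

Set wild-type values to 1. The driver alone scales a by some factor d, roughly two-thirds at 30°C. Compensation preserves E, making n = 1/d, or about 1.5.

The construct then scales size by m and content by q, giving a = dm, n = q/d and E = mq. Only dividing by the driver control removes d and isolates m and q. For m below 1, full compensation requires q ≈ 1/m, partial compensation gives 1 < q < 1/m, and q ≤ 1 means nothing was added.

If all compensation is lost, n returns to 1. Requiring a difference from wild type as well would therefore discard complete failure. Construct-only larvae serve to check leak against wild type.

Heat can also limit q, so retest failures at 25°C, with expression verified and a comparable receptor impairment shown to compensate. Estimates of d are sparse, so measure yours.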